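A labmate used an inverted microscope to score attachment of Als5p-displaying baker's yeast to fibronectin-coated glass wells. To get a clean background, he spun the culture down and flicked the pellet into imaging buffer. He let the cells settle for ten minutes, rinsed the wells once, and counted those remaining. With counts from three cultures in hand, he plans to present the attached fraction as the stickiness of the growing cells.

Although the wells sit still, the cells experienced force before reaching them. Als5p is force-activated, and one round of pelleting and mild resuspension can increase initial binding by roughly two-thirds. That change is in the cells, so switching from beads to a microscope does not avoid it.

He should grow them in a clear, buffered synthetic medium suitable for imaging, for example with 50 mM MES at pH 5.5. He should check density on a spare sample, dilute gently with matching medium, and slowly load the lightly swirled culture straight into the wells. Settling time and the gentle rinse must stay fixed. The attached fraction from those wells is the one to present.

The size of the effect on glass is not established. He can find it by spinning a portion, returning it to its own medium, and dividing its attached fraction by that of unspun cells, using triplicate wells from at least two cultures. His transfer into imaging buffer is defensible only if this ratio is acceptably close to one.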